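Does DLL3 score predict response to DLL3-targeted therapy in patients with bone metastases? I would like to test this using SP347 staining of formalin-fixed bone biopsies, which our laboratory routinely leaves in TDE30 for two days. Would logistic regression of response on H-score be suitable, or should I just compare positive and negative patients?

Either model could inherit wrong scores. Two days in TDE30 weakens real staining in cell blocks and, judging only by unquantified appearances in one line, can create false membranous positives. Bone may or may not follow suit. Split formalin-fixed negative and low-positive tissues, give half of each your full decalcification, and stain alongside the untreated halves. For future long decalcifications, prefer Kristensen solution, which causes no detectable loss in cell blocks. If both controls are unchanged, fit your regression. If either shifts, withhold membranous-only, weak and negative scores and seek better-preserved tumour before modelling.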